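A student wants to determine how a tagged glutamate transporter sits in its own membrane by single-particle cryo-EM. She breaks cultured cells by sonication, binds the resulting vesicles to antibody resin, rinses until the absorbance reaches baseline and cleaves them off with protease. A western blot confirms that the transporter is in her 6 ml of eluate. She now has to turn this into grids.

**What should she do before freezing?**

She should concentrate to 0.5 ml, spin briefly and run a Superose 6 size-exclusion column, then concentrate the void peak to about 30 µl and freeze immediately.

**Why might rinsing and concentrating fall short?**

Leftover proteins and fragments probably survive washing and obscure the images. A centrifugal filter enriches any that exceed its cutoff.

**How can a column help without fractionating the vesicles?**

They emerge together while smaller material lags behind, which can markedly improve contrast and distribution. Evidence is sparse, so she should also image matched pre-column material.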